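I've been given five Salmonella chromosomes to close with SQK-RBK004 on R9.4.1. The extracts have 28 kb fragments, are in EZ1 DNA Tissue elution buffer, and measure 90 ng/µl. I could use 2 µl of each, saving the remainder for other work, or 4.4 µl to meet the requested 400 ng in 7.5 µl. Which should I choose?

The larger portion more than doubles the storage liquid as well as the sample. Additives that are harmless in a tube can interfere with the next reaction. The vaccine preservative thimerosal, for example, lowers an antibody assay's signal, possibly by damaging its reagents.

My vulnerable reagent is the transposase, so obeying the mass target could cost me reads and leave chromosomes open.

EZ1 buffer reportedly becomes inhibitory past 2 µl per reaction, and its preservative, sodium azide, may be why. I'll choose 2 µl and make it up with 5.5 µl of water. That is 180 ng, comfortably over the 125 ng or so that can achieve closure, so I won't clean it up. I'll aim for 50× per barcode.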